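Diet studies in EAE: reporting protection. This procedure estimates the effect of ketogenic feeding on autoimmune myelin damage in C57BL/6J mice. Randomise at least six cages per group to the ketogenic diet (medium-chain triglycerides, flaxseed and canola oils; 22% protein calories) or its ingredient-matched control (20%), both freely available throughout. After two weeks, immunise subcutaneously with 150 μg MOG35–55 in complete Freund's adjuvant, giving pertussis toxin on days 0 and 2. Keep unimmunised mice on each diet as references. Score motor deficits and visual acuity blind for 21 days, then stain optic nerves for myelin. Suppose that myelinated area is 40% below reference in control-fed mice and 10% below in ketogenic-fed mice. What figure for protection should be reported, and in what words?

I have a 40% deficit on the control diet and a 10% deficit on the ketogenic diet. The difference is 30 percentage points, and 30 divided by 40 gives 75% less loss. Because each group has its own unimmunised reference, a dietary effect on baseline myelin is accounted for.

Could feeding before immunisation simply stop the model from being induced? The diet is present during T-cell priming, and ketosis can modify inflammation. To make this merely a failed induction, though, it would have to largely abolish the response to a substantial peptide dose given with complete Freund's adjuvant and pertussis toxin. That is a powerful stimulus, and these freely fed mice receive adequate, closely matched protein, so I think such a failure is unlikely. Partial dampening of the response is more plausible, but it would be one route by which the diet prevents autoimmune damage. It would limit claims about mechanism without invalidating the comparison. A MOG recall assay would be needed only to locate where the diet acts.

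I would report 75% protection, worded as follows: "Ketogenic feeding begun two weeks before immunisation and continued throughout reduced the EAE-associated loss of optic nerve myelinated area at day 21 by 75% relative to control feeding (10% versus 40% below diet-matched unimmunised mice)." I would add a cage-level confidence interval and give the motor and visual results alongside it. This is a preventive effect, and the wording should not imply remyelination, direct neuroprotection or treatment of established disease.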